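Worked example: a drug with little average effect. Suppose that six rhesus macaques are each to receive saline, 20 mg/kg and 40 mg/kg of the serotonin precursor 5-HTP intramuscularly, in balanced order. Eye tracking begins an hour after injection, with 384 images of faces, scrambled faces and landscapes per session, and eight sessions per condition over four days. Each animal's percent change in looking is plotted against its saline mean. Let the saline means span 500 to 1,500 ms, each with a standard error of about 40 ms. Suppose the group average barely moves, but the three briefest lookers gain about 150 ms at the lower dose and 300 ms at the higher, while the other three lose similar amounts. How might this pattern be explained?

Each saline mean appears on both axes, so its error does not cancel. An underestimated baseline produces an apparent gain, and an overestimated one an apparent loss. The size of this regression to the mean can be estimated. Baselines spanning 1,000 ms have a standard deviation of roughly 350 ms, so a 40 ms error contributes only about 1% of their variance. Even the most extreme animal should regress by less than 10 ms, against changes of 150 to 300 ms. Doubling the error to allow for correlated sessions within a day would still give only about 25 ms. Moreover, the shared saline error cancels when the two doses are compared, yet the animals move another 150 ms.

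Drug and saline sessions might also differ in familiarity with the images, but balanced order makes a dose-graded drift in opposite directions unlikely. Percent scaling magnifies changes in brief lookers, but cannot reverse their sign, and the pattern holds in milliseconds.

The best explanation is a real, dose-related effect that depends on baseline. 5-HTP lengthens looking in brief lookers and shortens it in long lookers, so the two responses cancel in the average. Differences in underlying serotonergic function are a plausible cause, although looking times alone cannot establish that mechanism.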